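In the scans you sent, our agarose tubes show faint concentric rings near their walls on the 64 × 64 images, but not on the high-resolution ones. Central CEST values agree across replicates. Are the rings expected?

Yes, that pattern is expected and is almost certainly Gibbs ringing. A 64 × 64 acquisition leaves out the high spatial frequencies needed to describe a sharp tube wall, so the reconstruction produces ripples that fade inward. At higher resolution, they crowd closer to the edge and become hard to see, whereas real layers in the agarose would become clearer.

There is no need to remake the tubes or repeat the scans. In a uniform tube, the ringing scales with the signal in both the saturated and reference images, so it largely cancels on normalization, consistent with your reproducible central values.

For the analysis, I would do the following:

1. Use the same size of central region in each tube, staying two or three pixels from the wall where space allows. This also limits partial volume effects.
2. Draw the regions on the unsaturated image and copy them to every offset, so the CEST map doesn't influence placement.
3. If you want cleaner figures, apply a Hamming or mild Tukey filter identically to all the k-space data, including the reference, and accept a little blurring. Zero filling alone won't remove the rings and can make them more visible.

A 96 × 96 or 128 × 128 matrix is only worth the extra time and noise if future tubes are too narrow to leave a usable center.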